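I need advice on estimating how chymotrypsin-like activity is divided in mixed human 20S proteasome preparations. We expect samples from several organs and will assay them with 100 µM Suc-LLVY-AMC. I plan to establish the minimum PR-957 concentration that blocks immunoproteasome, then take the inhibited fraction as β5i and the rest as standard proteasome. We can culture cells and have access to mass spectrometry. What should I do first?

First make one more reference, the β1–β2–β5i intermediate. Complete inhibition of this particle takes more PR-957 than immunoproteasome requires, so your scheme risks counting part of its activity as standard. Overexpress β5i in cells that make standard proteasome, purify the 20S, and verify by mass spectrometry that β5 is gone.

Titrate it beside immunoproteasome, standard proteasome and a known blend of standard and intermediate, all at your 100 µM substrate. Run the intermediate both with and without a β1 inhibitor. Then let the curves choose your route.

If the immunoproteasome concentration already abolishes the intermediate's activity, proceed as planned.

If the β1 inhibitor removes what survives, that activity depends on β1 and should not be added to your β5i total. Measure β5i directly with an activity probe.

If the remainder instead yields to more PR-957 while standard proteasome stays active, test that dose on the blend. Adopt it when the fraction lost matches the intermediate's share, calculated from the two components assayed individually.

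If standard β5 starts to fall before the intermediate is blocked, stop increasing the dose and use the probe.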